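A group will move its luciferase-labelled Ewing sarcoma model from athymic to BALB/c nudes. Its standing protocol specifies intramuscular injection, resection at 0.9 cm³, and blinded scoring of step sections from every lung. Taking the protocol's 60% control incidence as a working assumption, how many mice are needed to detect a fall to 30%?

Slower primaries might seem to mean smaller tumors at surgery, but resection is triggered by volume.

Borrowing a frequency from another host is risky when detection needs more than the event itself, because cases lacking that extra quality drop out. Luminescence needs sizeable lesions, and BALB/c nudes can have dark lungs with no evident reduction in metastatic incidence. This is not seen everywhere, so groups relying on light must check it against histology.

Here, however, nothing depends on brightness. The cells carry luciferase, but both the planning figure and the endpoint come from sections, which reveal micrometastases. The ordinary calculation for two proportions applies. For 80% power at two-sided 5% significance, plan on about 42 evaluable mice per arm.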